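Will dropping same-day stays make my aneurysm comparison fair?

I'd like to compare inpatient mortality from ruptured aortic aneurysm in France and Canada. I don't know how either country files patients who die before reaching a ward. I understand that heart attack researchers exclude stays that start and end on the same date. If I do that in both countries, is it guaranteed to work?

No. Omitting deaths before admission lowers measured mortality, penalizing whichever country counts them. Same-day exclusion gives much the same ratio as restoring those deaths for German and U.S. heart attacks, but that may not hold for your aneurysms. It could also hide real differences in early care.

Ask both providers where emergency department deaths go. Where they are missing, add unadmitted deaths with rupture listed first to both deaths and cases, if you can obtain them. Report that ratio beside the usual one, and use same-day exclusion only as a sensitivity analysis.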